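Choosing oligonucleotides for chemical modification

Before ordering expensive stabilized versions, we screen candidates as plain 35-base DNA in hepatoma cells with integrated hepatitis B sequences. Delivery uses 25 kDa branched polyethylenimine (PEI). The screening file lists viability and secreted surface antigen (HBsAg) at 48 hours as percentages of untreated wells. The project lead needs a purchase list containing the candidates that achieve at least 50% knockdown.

1. Before ordering, run non-targeting PEI complexes matched for length, strandedness, backbone, dose and PEI-to-DNA ratio. Such complexes can halve HBsAg in healthy cells, so inactive candidates could pass. Neither ingredient alone, nor PEI with plasmid, reveals this.
2. Apply the cutoff to 1 − T/C, where T is candidate HBsAg and C is control HBsAg. This assumes multiplying effects, so record both against untreated wells.
3. Measure C on every plate, because evidence for its size is limited.
4. Confirm finalists with another carrier, because true targeting should survive the switch.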